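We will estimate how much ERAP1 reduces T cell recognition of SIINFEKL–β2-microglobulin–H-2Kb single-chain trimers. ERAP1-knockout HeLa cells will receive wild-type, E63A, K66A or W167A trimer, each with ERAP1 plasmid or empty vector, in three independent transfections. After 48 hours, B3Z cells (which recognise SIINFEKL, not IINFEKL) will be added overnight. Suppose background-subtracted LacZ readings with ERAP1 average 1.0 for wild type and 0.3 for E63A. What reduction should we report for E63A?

Setting 0.3 against 1.0 suggests a 70% reduction for E63A. However, both readings come from cells given ERAP1, so that figure compares two trimers. It would measure the effect of ERAP1 only if wild type were untouched by the enzyme and both trimers stimulated B3Z equally without it.

We cannot assume equal stimulation. Residues 63, 66 and 167 surround the peptide's N-terminus, on or near the surface that the T cell receptor contacts. Changing them could weaken recognition or surface expression severalfold with SIINFEKL fully intact, enough to explain the whole gap.

The empty-vector wells settle this. For each trimer, we will calculate the reduction as 100 × (1 − signal with ERAP1 / signal with empty vector) within each transfection, then report the mean and spread of the three values. If E63A reads 0.3 with empty vector, the reduction is zero; if it reads 0.6, it is 50%; only at 1.0 is it 70%. No reduction can be reported for E63A until we have its own empty-vector reading.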